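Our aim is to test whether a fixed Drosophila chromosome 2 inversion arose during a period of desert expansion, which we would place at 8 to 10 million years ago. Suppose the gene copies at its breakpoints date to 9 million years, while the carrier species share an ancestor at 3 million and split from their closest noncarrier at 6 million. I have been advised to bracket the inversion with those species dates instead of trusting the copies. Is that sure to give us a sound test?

It is sound enough to act on, though the bracket is only as reliable as your species dates. An inversion normally arises after its carriers split from the closest noncarrier and before they split from each other. Expect a window a few million years wide, which is enough for your question.

The copies are a poorer guide. In Drosophila, an inversion can break between genes that duplicated earlier, so their divergence makes it look too old, even if the outgroup has one copy. The support for that age gap is a single gene pair's synonymous divergence. Your decision does not hinge on it, because the bracket works whether the mismatch comes from an older duplication or from error in the copies' clock.

Take the two node ages, with their uncertainty, and compare that window with the climatic interval. A copy date earns a place in this test only when it fits the window, and yours would not.

On these figures, report an inversion age of 3 to 6 million years, list 9 million separately for the duplication, and conclude that the inversion postdates the desert expansion.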